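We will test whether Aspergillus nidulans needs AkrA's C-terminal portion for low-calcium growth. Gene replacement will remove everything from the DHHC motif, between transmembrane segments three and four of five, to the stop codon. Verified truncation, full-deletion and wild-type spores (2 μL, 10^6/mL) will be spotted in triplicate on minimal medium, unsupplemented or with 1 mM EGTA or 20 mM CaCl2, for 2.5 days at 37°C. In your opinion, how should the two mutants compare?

Start with what the truncated gene can make. It retains the ankyrin repeats and first three transmembrane segments, but loses the catalytic DHHC motif, the last two segments and the tail. Whether that fragment reaches the Golgi, stays in the endoplasmic reticulum or is degraded, it cannot palmitoylate the substrates that support calcium uptake.

Such a large deletion could also misfold the remainder. That would not change the growth prediction, because folded and misfolded fragments both lack the active site. Nor would it undermine your question about needing the C-terminal portion. It only prevents you from assigning the defect specifically to DHHC, which would take a cysteine-to-serine mutant with normal protein levels.

On the plates, each spot receives about 2,000 spores, whose stored calcium might support germination but cannot sustain 2.5 days of growth. Unsupplemented medium supplies trace calcium, and 1 mM EGTA should bind most of it. EGTA also binds some trace metals, but a defect on unsupplemented medium that is corrected by calcium would make these an unlikely explanation. Some of the added 20 mM calcium may precipitate with phosphate, though ample should remain available.

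I expect the truncation to look essentially like the full deletion. Both should form smaller, poorly conidiating colonies than wild type on minimal medium, be more severely restricted on EGTA, and recover to near wild-type growth with 20 mM CaCl2. That would show that the removed portion is required for low-calcium growth and that the N-terminal part alone is insufficient.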